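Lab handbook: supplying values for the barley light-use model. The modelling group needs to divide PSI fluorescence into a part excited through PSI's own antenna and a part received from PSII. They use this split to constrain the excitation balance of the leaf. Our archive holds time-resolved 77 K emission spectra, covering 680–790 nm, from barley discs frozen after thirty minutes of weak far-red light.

1. Extract Fm and R = Fv/Fm at 690 nm and across 730–780 nm. Simply reading the PSI peak includes direct PSII light, which would give the model too much transfer.

2. Select the wavelength with the smallest R, usually about 750 nm. This choice matters because PSII's tail extends past the PSI band, making purity worse on both sides.

3. Fit R(λ) = RI + (R690 − RI)(a + bλ)/Fm(λ) over 730–780 nm for a, b and RI, the ratio for pure PSI. Even the best channel retains a PSII share, γ = (a + bλ)/Fm(λ).

4. Reject fits that miss the trough, put RI above any measured R, or put γ outside zero to R/R690. They cannot describe this mixture.

5. Supply S = (R/R690 − γ)/(1 − γ) as the received fraction and Fm·(1 − R/R690) as the intrinsic signal. Only S depends on γ.

6. Include S for γ between 0 and 0.20, because γ is an estimate. Label everything as 77 K data, since the numbers do not carry over to room temperature.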